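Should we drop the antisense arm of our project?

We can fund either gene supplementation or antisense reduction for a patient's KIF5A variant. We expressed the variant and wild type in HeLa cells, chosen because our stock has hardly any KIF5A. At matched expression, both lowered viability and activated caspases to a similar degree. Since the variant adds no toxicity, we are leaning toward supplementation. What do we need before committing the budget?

You first need to know whether the variant is actively harmful, and your assay has left that open. HeLa cells express KIF5B, a paralog with overlapping function. Adding normal KIF5A might raise their combined activity to a toxic level, hiding a variant that kills for a different reason. Supplementation would leave such a variant in place.

1. Measure KIF5B and KIF5C in your cells and, if possible, in relevant neurons. Target whichever is abundant in the HeLa stock.
2. Set up six conditions: vector, wild type and variant, each with control or paralog siRNA.
3. Plate at about 70% confluence. The next day, deliver 7.5 nM siRNA with RNAiMAX.
4. After 24 hours, add plasmid at 1 µg/mL with Lipofectamine 2000. Leave it overnight and allow 24 hours of recovery. Adjust these starting doses so that depleted cells given vector stay healthy.
5. Read viability and caspase activation. Blot parallel wells at harvest for depletion and matched expression.
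6. Divide each value by that of vector with the same siRNA. Test the construct-by-siRNA interaction across independent experiments, and check with a second siRNA.

The result that matters is wild type returning to baseline while the variant keeps killing. That supports a toxic gain of function, because an inactive protein should resemble vector. If both remain toxic, check the knockdown and titrate expression before deciding anything.

Evidence for this kind of masking is narrow and its mechanism is unproven, so it is only a possibility for KIF5A. Before spending the money, compare patient-derived cells with corrected controls and see whether lowering the variant rescues them. Rescue would be a good reason to keep the antisense arm.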